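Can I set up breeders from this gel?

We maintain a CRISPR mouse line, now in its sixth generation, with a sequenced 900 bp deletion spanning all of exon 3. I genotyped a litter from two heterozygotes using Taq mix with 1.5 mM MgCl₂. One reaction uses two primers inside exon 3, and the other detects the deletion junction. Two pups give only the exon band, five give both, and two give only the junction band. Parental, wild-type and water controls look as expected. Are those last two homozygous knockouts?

Yes, you can read this gel in the usual way.

A wild-type band becomes doubtful when the mutant allele differs by just a small indel under the primer's 3′ end. At 1.5 mM MgCl₂, Taq can extend that imperfectly paired primer, making a biallelic mutant look like a carrier. In that situation, you would test both hotter annealing and reduced magnesium, around 0.8–1.0 mM, on known mutants. Labs differ on whether heat alone is enough, so you would need to check for your own primers.

Your deletion removes all of exon 3, including both primer sites. The mutant allele therefore offers no nearly matching site to extend from, and there is no reason to retune the reaction.

Score the two exon-only pups as wild type, the five with both bands as heterozygous, and the two junction-only pups as homozygous for the deletion. Their junction bands show that their DNA amplifies, and your controls show that the exon reaction worked. Keep your current mix and set up the breeders.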